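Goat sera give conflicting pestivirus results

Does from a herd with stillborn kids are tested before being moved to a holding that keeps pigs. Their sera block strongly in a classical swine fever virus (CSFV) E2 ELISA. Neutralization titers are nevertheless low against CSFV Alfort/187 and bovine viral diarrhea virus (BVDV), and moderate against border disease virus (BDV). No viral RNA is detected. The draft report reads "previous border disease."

Such results can arise when antibodies to a CSFV-related pestivirus recognize genotype 1 CSFV, including Alfort/187, more weakly than BDV. Their strong reaction with genotype 2 goes unmeasured.

Hold the report. Repeat the endpoint titrations together, adding two genotype 2 strains and, ideally, the CSFV-related ovine pestivirus. Divide the best genotype 2 titer by the best BDV or BVDV titer. Four or more suggests a CSFV-related virus and requires referral for official swine fever exclusion. This pattern is known from limited sheep evidence, so verify it in goats by sequencing any later abortion material.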